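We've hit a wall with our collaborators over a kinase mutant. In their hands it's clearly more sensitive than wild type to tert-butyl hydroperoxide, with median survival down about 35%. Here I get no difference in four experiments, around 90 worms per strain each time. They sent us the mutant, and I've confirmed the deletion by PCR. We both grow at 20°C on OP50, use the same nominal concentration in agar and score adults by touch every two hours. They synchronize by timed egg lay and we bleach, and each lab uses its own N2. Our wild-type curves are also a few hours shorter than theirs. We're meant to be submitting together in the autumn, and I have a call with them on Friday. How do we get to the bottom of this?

I'd suspect your N2 first, since lab stocks diverge and a sensitive control would hide the difference. On Friday, propose this:

1. Overlay the raw curves. If the mutants match and only the wild types differ, that points to N2.
2. Swap N2s, then have both labs test both stocks and the mutant, blinded, three times. Include fresh CGC N2.
3. Compare bleaching with egg lays in those runs, since bleaching could shift stress resistance. Match hours since L4 too, as peroxide resistance can rise in early adulthood. That varies between labs, so if your assay ages differ, test both.
4. Share one peroxide lot, match plate age and add a lower dose, because faster killing can compress differences.

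Ask which N2 the mutant was outcrossed to, and how often. If the phenotype depends on the control stock, you'll need outcrossed mutants with wild-type siblings, plus a rescue or second allele, so start crossing now.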